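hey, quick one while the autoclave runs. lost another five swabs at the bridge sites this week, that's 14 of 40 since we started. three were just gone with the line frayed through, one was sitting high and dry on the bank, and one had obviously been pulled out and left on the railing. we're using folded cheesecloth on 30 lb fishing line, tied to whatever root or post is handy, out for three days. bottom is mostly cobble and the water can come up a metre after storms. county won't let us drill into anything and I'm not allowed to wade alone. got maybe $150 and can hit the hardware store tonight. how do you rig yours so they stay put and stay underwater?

I'd swap the fishing line for 1/8 inch coated steel cable and put a weight on the bottom, since cobble saws through nylon and an unweighted swab gets washed onto the bank.

Loop the cable around a trunk or solid post above flood level, using cable clamps and a scrap of hose to protect the bark. Run it to 2 to 3 kg of heavy chain, which settles between cobbles and snags less than a brick. Zip tie the cheesecloth inside a wire suet cage and attach that with a quick link. Budget roughly $25 to $35 a rig and do the worst sites first. Braided polyester rope is a cheaper option for gentler ones.

Lower it from the bank into a spot that stays deep at low flow, ideally a pool edge out of the main current. Let it settle downstream of the anchor with little slack, so a flood can't swing it ashore. You can then haul it back without wading.

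Keep the cable out of sight of the railing, and add a tag saying "water quality study" with your number. Set two swabs on separate anchors where losses are worst, and pull them early if a big storm is coming. Bleach and rinse the cages between uses so you don't carry positives over.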